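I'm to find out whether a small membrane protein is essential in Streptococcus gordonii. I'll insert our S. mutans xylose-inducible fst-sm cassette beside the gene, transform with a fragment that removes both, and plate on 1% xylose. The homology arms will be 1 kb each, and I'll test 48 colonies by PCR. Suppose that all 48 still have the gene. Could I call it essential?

My argument would rest on a selection whose strength I know only from another species. An inducible killer has to be harmless when off and lethal when on, and a construct that strikes that balance in one host can miss it in the next. If it does, unchanged cells survive and bury the rare ones I want.

Here, those would be parental cells growing happily on xylose. If one cell in a thousand takes the deletion and nothing kills the rest, 48 colonies will contain no mutant about 95% of the time. I could declare a perfectly dispensable gene essential.

That is a real possibility with this cassette. Versions with the XylR(A7S) and XylR(A7T) repressors select equally well in S. mutans, yet in S. gordonii A7T gives about a thousandfold reduction and A7S essentially none. Repressor stringency is the suspected reason, and the figures rest on one strain.

So I'll sequence our repressor, promoter, ribosome binding site and toxin gene, then put both variants beside my gene, expecting to use A7T. I'll plate dilutions of several clones with and without xylose. Only with normal uninduced growth and at least a thousandfold drop on xylose will I attempt the deletion and treat its absence as evidence.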